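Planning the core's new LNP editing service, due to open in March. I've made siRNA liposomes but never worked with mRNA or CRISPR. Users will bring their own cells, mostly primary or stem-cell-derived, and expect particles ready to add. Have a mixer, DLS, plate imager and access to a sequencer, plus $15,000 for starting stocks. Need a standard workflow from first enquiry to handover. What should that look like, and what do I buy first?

Offer a few formulations with a mandatory pilot, since delivery varies widely between cell types. Agree on the target and success criteria, then test GFP delivery and control editing in the user's cells. Choose on editing and viability at matched doses, testing dimmer formulations too: Cas9 mRNA is much longer and needs its guide alongside, so GFP may rank them in the wrong order. Screen three guides by amplicon sequencing, then hand over particles with QC and dosing instructions. Suggest RNP electroporation when pilots fail.

Start with SM-102, DSPC, cholesterol and DMG-PEG2000 (50:10:38.5:1.5), N/P 6 and equal Cas9 mRNA and guide masses. Mix pH 4 aqueous phase 3:1 with ethanolic lipids, then exchange into PBS. Aim for 70 to 120 nm, PDI below 0.2 and encapsulation above 80%.

Spend about $8,000 on lipids (small packs, covering two alternative formulations too), modified Cas9 and GFP mRNAs, protected control guides, RiboGreen, cartridges, RNase-free consumables and ApoE for serum-free cultures. Reserve the rest, arrange fluorescence plate reader access and rehearse with one user by January.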